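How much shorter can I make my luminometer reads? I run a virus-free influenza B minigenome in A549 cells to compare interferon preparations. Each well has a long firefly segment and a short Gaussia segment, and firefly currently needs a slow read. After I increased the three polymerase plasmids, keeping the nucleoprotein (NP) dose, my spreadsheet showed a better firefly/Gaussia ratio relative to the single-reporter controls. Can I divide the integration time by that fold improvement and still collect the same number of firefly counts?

The detail that stands out is that your polymerase went up while NP stayed fixed. That change can reduce raw expression, particularly from the longer segment, even as the normalised ratio improves. You might need a longer read.

Your spreadsheet calculates R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. A fall in F alone pushes R up without adding any photons to your assay wells. Look at all four readings, and divide background-subtracted F together under the new recipe by F together under the old one, using identical reader settings. That is the factor relevant to integration time.

To gain signal, try scaling NP and the three polymerase plasmids in proportion. Compare this with baseline, extra NP and extra polymerase, using equal total DNA and each reporter alone and paired. Even if firefly recovers, its gain need not match the gain in R.

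The evidence for this pattern is narrow and may not carry over to your system, so set the read time from replicated pilots that include interferon-treated wells.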